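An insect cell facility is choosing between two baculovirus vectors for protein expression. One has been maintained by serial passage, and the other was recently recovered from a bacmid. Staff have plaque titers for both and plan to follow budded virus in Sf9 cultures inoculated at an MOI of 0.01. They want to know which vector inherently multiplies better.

Each growth curve arises from plaque-forming virus plus uncounted defective particles that hinder it in shared cells. With r such particles per infectious unit, cells receive r × MOI on average. Random entry therefore gives a coinfected share of 1 − exp(−r × MOI) among initially infected cells. For an illustrative r of 20, that is 2% at 0.001, 18% at 0.01 and 86% at 0.1.

Thus 0.01 can still penalize a passaged stock. Since r is unknown and no dose is guaranteed safe, run all three, judge primarily at 0.001, and provisionally attribute deficits found only above it to the stock.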